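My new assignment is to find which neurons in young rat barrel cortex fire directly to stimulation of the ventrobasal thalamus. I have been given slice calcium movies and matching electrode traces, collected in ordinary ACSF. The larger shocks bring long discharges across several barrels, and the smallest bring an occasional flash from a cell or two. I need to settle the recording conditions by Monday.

Those discharges look like UP states. If they start below the current needed for direct spikes, gentler shocks will discard the cells I want. The evidence for that is slim and comes from mouse auditory slices, so I will first compare thresholds while patching. If it holds here, I will pick a current that reliably triggers UP states in ordinary ACSF but not in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). After confirming an unchanged early field potential, I will map in high divalents, accepting that some targets may be silenced.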